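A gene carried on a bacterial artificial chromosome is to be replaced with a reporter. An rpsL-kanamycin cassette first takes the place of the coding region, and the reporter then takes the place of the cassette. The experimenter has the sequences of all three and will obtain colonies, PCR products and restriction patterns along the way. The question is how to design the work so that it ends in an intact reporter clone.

A usable colony requires two events: recombination must create the intermediate, and E. coli must maintain it. Therefore:

Usable fraction = fraction correctly recombined × fraction of those remaining intact

Typical efficiencies from other loci say little about the second factor. If it approaches zero, efficient recombination is no help. The cassette's own promoter lets it confer resistance facing either way, but each direction creates a different molecule to maintain, and later removal cannot rescue one already lost.

At human transthyretin, the intermediate is recoverable with the cassette opposing the gene, but not with it following the gene. The mechanism is unknown, and this single locus does not establish a rule for other genes or cassettes. The procedure follows from this.

1. Reverse the cassette at human transthyretin. Elsewhere, follow local precedent or build both versions. If limited to one, reversal is a weakly supported default.

2. Call the 50 sense bases before the start codon U, and the 50 after the stop codon D. Call the cassette's first 24 bases, at its promoter end, P and its last 24 K. With rc denoting reverse complement, an opposing insert reads U, rc(K), ..., rc(P), D. Its primers, 5′ to 3′, are therefore U + rc(K) and rc(D) + P. The aligned version uses U + P and rc(D) + rc(K).

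3. Recombineer, then screen both junctions in 96-well plates with primer pairs suited to each direction. Confirm positives by digestion and pulsed-field electrophoresis. If controls work but stable clones are missing, flip the cassette before repeating.

4. Because modified and unmodified BACs can share a cell, electroporate verified DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette. Require the expected digest and streptomycin sensitivity after regrowth.

5. Restore recombineering and exchange under streptomycin selection, with the reporter always in the gene's direction. Retransform to remove leftover intermediate, digest again, and sequence the insert and junctions.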